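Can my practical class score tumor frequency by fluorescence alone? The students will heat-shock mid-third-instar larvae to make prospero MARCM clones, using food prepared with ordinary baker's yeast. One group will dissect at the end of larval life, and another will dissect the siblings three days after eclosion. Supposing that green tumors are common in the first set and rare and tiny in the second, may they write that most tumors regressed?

Yes, they may. The deciding fact is that the second group will be dissecting flies that have eclosed.

The time to distrust a falling GFP count is after a long larval chase. When sterol-free food prevents pupariation, many neuroblasts in late prospero clones go unlabelled within a week, though Miranda staining shows that they are still present. Your flies will have passed through metamorphosis, and in such animals the regression of late-induced tumors is real. Almost all of them vanish and the survivors remain small, which is just the pattern you describe.

Keep the practical as you have designed it. Have both groups use the same microscope settings and the same rule for what counts as a tumor. Each should record how many nerve cords it examined, how many contained a green tumor, and roughly how large the tumors were. Then pool the class data, compare the proportions before and after metamorphosis, and let the students conclude that most of the tumors regressed.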